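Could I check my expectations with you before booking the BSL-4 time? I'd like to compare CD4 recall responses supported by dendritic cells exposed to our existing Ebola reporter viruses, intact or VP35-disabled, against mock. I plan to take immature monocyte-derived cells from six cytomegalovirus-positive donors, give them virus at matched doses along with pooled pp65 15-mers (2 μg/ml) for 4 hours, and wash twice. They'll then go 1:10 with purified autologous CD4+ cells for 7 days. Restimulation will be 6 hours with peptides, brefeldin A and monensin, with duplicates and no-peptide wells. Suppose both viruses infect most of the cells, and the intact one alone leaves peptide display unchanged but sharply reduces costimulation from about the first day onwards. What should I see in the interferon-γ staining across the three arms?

My first expectation is fewer interferon-γ-positive CD4 cells with intact virus, since weaker costimulation should mean less expansion over the week. Could adding peptides alongside the virus undo that? They load onto class II within hours and have no obvious reason to affect entry, and you're stipulating good infection and unchanged display anyway. Memory cells will get some normal stimulation on the first day and need less costimulation than naive cells, but sustained expansion still benefits from it, so I'd expect a partial drop. I'd keep your timing. Intact virus should come out lowest, though above no-peptide background, with the mutant around mock, or somewhat higher if it matures the dendritic cells.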